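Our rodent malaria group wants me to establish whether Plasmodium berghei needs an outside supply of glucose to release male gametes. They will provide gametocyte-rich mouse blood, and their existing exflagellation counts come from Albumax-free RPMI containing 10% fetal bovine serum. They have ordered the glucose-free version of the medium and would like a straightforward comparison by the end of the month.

The serum needs thought first, because it contains glucose and could feed my supposedly deprived cells. Dropping it altogether is tempting, but in P. falciparum that makes exflagellation inconsistent even when glucose is abundant. For that species, 0.1% human serum preserves the full response while contributing about 5 µM glucose, far short of the roughly 100 µM needed for half-maximal activity.

Those figures rest on a single strain of another parasite in another serum, so 0.1% is only my starting candidate. I will try 10%, 2%, 0.5%, 0.1% and zero, each with and without 2 g/L glucose, on at least three independent blood preparations. Each condition will keep its serum through three brief washes and activation. I must also keep the washes warm to avoid triggering the cells early.

I will measure our serum's glucose, multiply by the serum fraction, and allow for wash carryover. Then I will choose a low level whose glucose arm reliably matches the 10% control. If centres persist without added glucose despite negligible background, I must consider that this species differs.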